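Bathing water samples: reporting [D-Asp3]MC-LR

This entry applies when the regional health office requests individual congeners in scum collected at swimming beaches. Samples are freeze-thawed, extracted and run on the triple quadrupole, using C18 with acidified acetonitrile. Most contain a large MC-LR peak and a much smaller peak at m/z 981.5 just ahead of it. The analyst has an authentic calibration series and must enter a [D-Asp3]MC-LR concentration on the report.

A fragment distinguishes demethylated isomers only if its mass depends on where the methyl is missing. The common 135.1 and 213.1 ions are identical for [D-Asp3]MC-LR and the Adda backbone-demethylated isomers that can accompany MC-LR. Some of those coelute with it, adding area without failing retention or ratio checks.

1. Integrate 981.5 → 539.3 and require 375.2 as qualifier, because only the target gives both among these isomers.
2. Inspect 553.3, 361.2 and 585.3 from that precursor. These are the versions shifted by 14 Da, so simultaneous peaks under the target signal the Adda variants.
3. Verify resolution from [Dha7]MC-LR, because it contributes to 539.3. Without its standard, take MC-LR as its approximate position.
4. Validate the selective transitions and set reporting limits on them, because they give less signal.
5. Compare scum concentrations calculated from 539.3, 375.2 and 135.1, because typical interference levels are poorly known. Expect the first two to match, and treat a surplus on 135.1 as possible hidden isomers.
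6. Label anything measured solely on 135.1 as summed isomers, because that ion cannot establish identity.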